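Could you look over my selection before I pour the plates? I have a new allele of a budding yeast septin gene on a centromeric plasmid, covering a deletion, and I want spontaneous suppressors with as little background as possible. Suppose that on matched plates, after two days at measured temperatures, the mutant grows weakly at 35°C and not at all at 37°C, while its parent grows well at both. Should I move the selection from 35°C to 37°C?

How strict a temperature is depends on the allele, so observed growth has to decide. Turning up the incubator backfires with certain plasmid-borne, full-length BOI1 mutants in yeast lacking BOI1 and BOI2: they grow at 26°C and stop at 35°C, yet do quite well at 37°C.

The plates you describe answer that question for your allele. It fails more completely at 37°C, and the healthy parent shows that the strain otherwise tolerates the heat. Yes, make the move. Grow your cultures at the permissive temperature and select suppressors at 37°C.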